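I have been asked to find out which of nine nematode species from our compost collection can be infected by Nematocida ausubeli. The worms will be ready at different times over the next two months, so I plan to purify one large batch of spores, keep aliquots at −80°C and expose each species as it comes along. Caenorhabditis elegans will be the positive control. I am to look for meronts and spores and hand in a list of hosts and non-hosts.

Most people would thaw a tube, see C. elegans fill with parasites and trust every blank plate beside it. But after a month at −80°C, these spores can still infect essentially every C. elegans while failing entirely in Oscheius tipulae, which they barely infect when fresh. My control could pass while I crossed off a real host.

Fresh spores are my best bet, so I will maintain infected cultures and have L4 larvae waiting on purification day. Within two hours of extraction, I will count the spores and put 5 million in 100 µl of water on each 6 cm plate of 20 animals, with two strains per species and two replicates each. Every preparation gets spore-free plates, C. elegans and, most importantly, a known susceptible O. tipulae strain. If either positive control fails, I will examine strain, dose and extraction before believing any negative.

I will score after 72 hours at 23°C and recheck negatives at 120 hours. Species that stay clear beside working controls will be listed as "no infection detected", with counts and spore history.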